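Why would new histones leave no trace of their arrival? At repaired DNA breaks in yeast, their characteristic acetyl mark shows no clear rise, probably because sirtuin enzymes strip it off promptly. Inhibiting those enzymes with nicotinamide lets a transient rise appear.

And why would mice with poorly migrating macrophages accumulate normal numbers in an inflamed abdomen? Possibly the cells leave as slowly as they come, so that two defects cancel. Both readings remind me that a tally tells me little about additions unless I know the subtractions.

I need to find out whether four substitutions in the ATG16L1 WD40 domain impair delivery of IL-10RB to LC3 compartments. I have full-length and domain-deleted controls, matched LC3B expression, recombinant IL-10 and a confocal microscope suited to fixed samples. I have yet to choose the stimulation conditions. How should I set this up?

Fixed cells give me only a tally, which quick subtraction will keep low. Receptor beside LC3 is my acetyl mark, and onward trafficking is my eraser. IL-10 alone produces almost no overlap, probably because the meeting is transient, so defective variants could look just like full-length protein. The yeast approach of restraining removal suits this better than anything aimed at cancelling defects.

I will pretreat with bafilomycin A1, trying 75–100 nM for one to two hours, then give about 50 ng/ml IL-10 with the drug for thirty minutes. The analogy couldn't tell me that this drug is suitable, as it shuts down some WD40-dependent lipidation. For IL-10RB, though, it reveals both the overlap and the need for the domain. I will use the shortest exposure that clearly separates my controls, then score each variant's LC3-positive fraction of receptor vesicles against them.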